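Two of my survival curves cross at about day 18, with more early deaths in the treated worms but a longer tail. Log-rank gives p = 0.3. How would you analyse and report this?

I'd report that the log-rank test found no overall difference, and describe the crossing as a possible time-dependent effect that needs confirming. Early harm and late benefit cancel in that test, so p = 0.3 doesn't show that the treatment does nothing. A single hazard ratio would mislead for the same reason.

First, plot each biological repeat separately, because similar curves often cross by chance and tails rest on few animals. Check the early deaths too. Bagging, rupture or desiccation should have been handled by the same rules in both groups.

For the main effect size, give the difference in restricted mean survival time with a 95% confidence interval, which doesn't assume proportional hazards. The survRM2 package in R does this. Use a horizon at which both groups are still under observation. That difference may also be near zero, so show the shape with a Cox model containing a treatment-by-time term, stratified by repeat, and compare the 90th percentile lifespans with bootstrap intervals. Label these as exploratory. Avoid splitting at day 18 or trying weighted tests until one is significant, since choices made from the curves invalidate the p values.

Show the Kaplan-Meier curves with numbers at risk, and write something like: "Overall survival did not differ significantly (log-rank p = 0.3). The curves crossed at about day 18, with more early deaths and greater late survival in treated animals."

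If the pattern recurs, run a fresh experiment with time windows fixed beforehand and around 150 worms per group. Include a lower dose and a later start. Losing the early deaths while keeping the tail would suggest a real benefit masked by toxicity.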